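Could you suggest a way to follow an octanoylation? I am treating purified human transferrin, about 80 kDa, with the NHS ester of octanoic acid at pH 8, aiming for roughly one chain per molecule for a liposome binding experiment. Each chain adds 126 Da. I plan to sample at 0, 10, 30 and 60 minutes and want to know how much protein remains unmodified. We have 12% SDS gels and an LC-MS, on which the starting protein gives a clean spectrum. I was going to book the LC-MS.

The usual approach is to dismiss SDS-PAGE for so small an addition and measure intact mass. Its weak point is the assumption that mobility follows mass, which fails for small acidic proteins that bind SDS poorly. His-tagged E. coli GcvH, for instance, runs visibly faster after gaining one octanoyl group. Your protein, however, is 80 kDa and does not belong to that class. One chain adds about 0.16% to its mass, which will be lost within the width of the band. Book the LC-MS.

1. Quench each aliquot with excess Tris or glycine to consume the remaining ester.
2. Desalt the samples, along with a control that received solvent alone.
3. Acquire and deconvolute all spectra with the same settings.
4. Locate the main glycoform in the control, then look for steps of 126 Da above it in the treated samples.
5. Estimate the unmodified fraction as the starting peak's intensity divided by the summed intensity of that whole series, including the starting peak.

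Treat the fractions as approximate, because acylation can alter recovery and ionization. Choose the time that gives an average nearest one chain per molecule.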